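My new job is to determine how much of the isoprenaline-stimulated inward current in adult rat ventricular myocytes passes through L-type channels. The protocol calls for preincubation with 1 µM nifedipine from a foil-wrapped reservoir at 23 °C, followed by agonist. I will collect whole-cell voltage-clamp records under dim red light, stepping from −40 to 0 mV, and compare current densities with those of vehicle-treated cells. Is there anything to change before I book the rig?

Nifedipine preincubation makes me pause because of what happens in WI-38 lung fibroblasts imaged with Fura-2. There, 1 µM raises the Ca²⁺ signal unaided, and starting the recording afterwards can disguise that rise and confuse the assessment of block. The drug might engage another pathway in those cells, or ultraviolet excitation might degrade it into something that affects the signal. Neither explanation is settled.

My measurement, though, is current under voltage clamp in cardiac cells. There is no dye ratio to distort and no ultraviolet light reaching the drug. I am also reading channel activity directly, so I need not infer it from a change in cytosolic Ca²⁺. Light-protected nifedipine is a standard test in exactly this preparation.

The ordinary precautions will do. I will make fresh solution, leave the foil on, match the solvent and keep recording times alike so that rundown does not bias the comparison. I will report the nifedipine-sensitive current as L-type, remembering that block at this dose may be incomplete. I am booking the rig with the protocol unchanged.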